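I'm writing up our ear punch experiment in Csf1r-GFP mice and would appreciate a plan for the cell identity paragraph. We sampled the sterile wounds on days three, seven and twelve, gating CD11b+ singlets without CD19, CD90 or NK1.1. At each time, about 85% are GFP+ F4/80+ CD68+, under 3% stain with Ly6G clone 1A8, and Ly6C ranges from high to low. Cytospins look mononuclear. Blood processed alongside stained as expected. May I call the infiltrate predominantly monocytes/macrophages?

Yes, your data support that wording. The reporter, F4/80, CD68 and morphology become misleading when inflamed skin contains many Ly6G+ cells, which can share all four features and build up late, as happens in viral infection. Your Ly6G-specific stain puts them below 3% at every harvest, including the second week, so they cannot account for your main population.

Go ahead with the ordinary write-up.

1. Show the gating sequence and your usual staining controls, including the Ly6C versus Ly6G plot you already have.
2. Give the percentage and number of GFP+ F4/80+ CD68+ cells for each mouse at each time. Use that measured gate, since the other CD11b+ cells may include dendritic cells or eosinophils.
3. Describe the Ly6C distribution and include a representative cytospin.

You could write, "At all sampled times, the CD11b+ infiltrate consisted predominantly of monocytes/macrophages, identified as Ly6G− mononuclear cells expressing Csf1r-GFP, F4/80 and CD68." You do not need another reporter strain or a depletion experiment to make that statement.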